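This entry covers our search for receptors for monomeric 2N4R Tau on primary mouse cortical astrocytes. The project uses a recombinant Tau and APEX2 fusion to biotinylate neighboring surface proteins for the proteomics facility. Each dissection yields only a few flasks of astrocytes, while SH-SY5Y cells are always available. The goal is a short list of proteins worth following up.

1. Place APEX2 at Tau's C-terminus. At the N-terminus it can abolish surface binding even with the heparin-binding repeats preserved, probably by obstructing a membrane-binding region.
2. Also purify the reverse fusion and free APEX2. Evidence for this effect is limited to one tag and cell line, so we verify our own constructs.
3. Treat SH-SY5Y cells with each at 25, 75, 200 and 600 nM for 30 minutes at 4 °C, serum-free, and wash cold. This saves astrocytes and limits internalization.
4. Blot lysates beside inputs, so that unequal dosing is visible.
5. Plot fusion signal minus free APEX2 signal, and accept only a rising curve. A nonbinding probe would make astrocytes appear to lack receptors. If neither curve rises, check untagged Tau.
6. Label astrocytes using the accepted fusion, biotin-phenol and peroxide. Score enrichment over free APEX2 to discount nonspecific labeling.
7. Verify hits by co-immunoprecipitation with enzyme-free Tau, ectodomain binding, and uptake after knockdown, because proximity alone does not establish a receptor.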